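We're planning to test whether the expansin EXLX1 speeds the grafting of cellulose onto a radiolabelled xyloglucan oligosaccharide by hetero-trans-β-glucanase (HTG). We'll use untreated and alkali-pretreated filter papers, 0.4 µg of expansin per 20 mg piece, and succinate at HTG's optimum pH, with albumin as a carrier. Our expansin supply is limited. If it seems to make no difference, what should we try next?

Notice that your design lets the main worker operate at its ease. A supporting component often earns its keep only when conditions become awkward, so it can look useless in a test that lacks the right difficulty. Phage T4 hardly misses its shell protein Hoc in heat tests, yet mutants lacking both Hoc and the protein gp24 can fail during pumped filtration, possibly because Hoc reinforces the shell against flow.

In your tubes the support is expansin, and the optimum pH may remove the need for it, if HTG can then loosen cellulose alone. That explanation is untested, but a flat result could have you abandoning a working protein, or exhausting it on larger doses.

Change the pH first, and preferably build that into the opening experiment. For this pair, enhancement is insignificant at the optimum of 5.5, peaks at 4.5 and is moderate at 6–6.8. Keep your 0.4 µg dose and compare it with matched buffer in triplicate at 4.5, 5.5, 6.0 and 6.8, making sure that incorporation stays linear. Once you find a responsive pH, try 0, 0.4 and 0.8 µg there, where real stimulation should rise with dose.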